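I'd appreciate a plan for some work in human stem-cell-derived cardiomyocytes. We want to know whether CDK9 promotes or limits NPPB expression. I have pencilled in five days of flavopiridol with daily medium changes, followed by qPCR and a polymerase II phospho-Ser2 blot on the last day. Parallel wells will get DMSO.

A day-five RNA value is what remains after days of transcription, decay and cellular adjustment, while the blot captures phosphorylation at lysis. The two can part ways. Colon cancer cells exposed to CCT068127 lose MCL1 mRNA within hours, yet it rebounds inside a day with phospho-Ser2 still down. In zebrafish larvae kept in flavopiridol, phosphorylation itself comes back. Whether your cardiomyocytes do either has to be checked.

Plate extra drug and DMSO wells for collection at about three hours, and run both assays on those and on day five. Add total polymerase II if feasible, and confirm that your normaliser resists treatment.

Keep the day-five answer if suppression is undiminished and NPPB shows the same change throughout. Returning phosphorylation, or a waning, reversed or late-only NPPB change, means reporting an effect of extended treatment. No suppression means revisiting the dose. If the times disagree, treat the earliest inhibited wells as your tentative answer and, since the drug hits other kinases, test it by depleting CDK9 and quantifying the loss.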